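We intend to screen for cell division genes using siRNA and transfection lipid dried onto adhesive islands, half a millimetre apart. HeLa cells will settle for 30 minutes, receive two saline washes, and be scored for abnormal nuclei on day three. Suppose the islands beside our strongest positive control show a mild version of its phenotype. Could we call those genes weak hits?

Your readout assumes that a deposited layer keeps its position through a mechanical disturbance. If the force exceeds the adhesion, rearrangement gets scored as activity. In assays of matrix digestion, some cancer cells tear the fluorescent gelatin beneath them, probably by pulling harder, and the holes are counted as digested.

Your force comes from the washes. They might carry control siRNA, or cells bearing it, onto adjacent islands, making irrelevant genes seem necessary for division. I wouldn't call those hits yet.

This is unproven for your system, but there is a close precedent. On dried lentiviral arrays with HEK293 cells, rinses before seeding or after attachment can increase cross-contamination, and vector otherwise stays largely put. Try the procedure used there: add cells to the unrinsed array, keep it still for 30 minutes at room temperature, then incubate without replacing the medium. Compare washed and unwashed arrays with non-targeting islands beside the control. Carry-over from washing should fade, while real hits should remain.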